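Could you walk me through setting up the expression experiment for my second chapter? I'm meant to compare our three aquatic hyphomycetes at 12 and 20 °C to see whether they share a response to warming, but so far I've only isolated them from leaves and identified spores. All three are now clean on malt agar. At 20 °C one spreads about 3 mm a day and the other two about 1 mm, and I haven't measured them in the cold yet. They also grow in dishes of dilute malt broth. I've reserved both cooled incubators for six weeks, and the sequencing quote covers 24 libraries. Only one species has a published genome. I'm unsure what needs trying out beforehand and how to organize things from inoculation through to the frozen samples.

I'd use three species, two temperatures and four independent cultures, making 24 libraries. Grow them at each temperature throughout to study sustained warming. If your question concerns sudden warming, grow everything at 12 °C and shift half instead.

Harvest by nutrients remaining, since faster cultures deplete their broth sooner and starvation could pass for a warming response. Biomass can keep rising after amino acids run out.

Spend the first two to three weeks on a broth pilot. Blend young mycelium briefly and inoculate equal amounts into 20 mL dishes, keeping broth batch and depth fixed throughout. Sample both temperatures twice weekly, daily for the fast species. Filter the broth, precipitate protein and compare it with uninoculated broth using ninhydrin, which detects amino acids and ammonium. Check sugar too, and track whichever runs out first. Try extracting RNA from each species, aiming for a microgram with RIN above 7.

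For the main run, start each replicate from a separate starter culture, split between temperatures. Grow six per treatment to allow losses, pooling dishes within replicates if tissue is scarce. Start the slow species first, shuffle positions and log temperatures. If time permits two runs, swap incubator settings between them.

Harvest at the same time of day, one dish at a time. Filter, blot and freeze in liquid nitrogen within two minutes, storing duplicate portions at minus 80. Assay every dish's broth and sequence cultures with similar amounts left. A 40 to 70% window is reasonable, though untested. Extract in mixed batches.

Request stranded, paired 150 base reads, about 30 million pairs each, because two species need transcriptome assemblies. Test temperature effects within species, then compare responses across orthologs. Ask now about extending the booking, as cold growth will set your schedule.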